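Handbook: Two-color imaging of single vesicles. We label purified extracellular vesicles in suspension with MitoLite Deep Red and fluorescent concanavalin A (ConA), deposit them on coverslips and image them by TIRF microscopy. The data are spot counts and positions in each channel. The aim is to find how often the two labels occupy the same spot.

A spot is counted only when a vesicle leaves the staining tube bright enough to exceed background. Although their targets differ, ConA added alongside MitoLite can leave almost nothing detectable in deep red, which looks like a lack of overlap.

1. Titrate each dye separately against dye-only blanks, because dye particles also make spots.
2. Incubate vesicles with MitoLite first, at room temperature in the dark, so that it labels without interference. One hour is a provisional choice.
3. Add ConA without washing and finish at about two hours overall, giving the lectin time to bind.
4. Prepare both single stains with matching volumes, concentrations and exposure times. They show what each channel should detect.
5. Load and image all samples identically. For each color, divide dual-stain spot density by single-stain spot density. This estimates retention, provided deposition is equal.
6. If the shortfall exceeds replicate variation, extend step 2 or reduce ConA, since some interference can persist.

This order rests on limited particle tracking evidence. Include a coverslip stained with both dyes at once to check it for imaging.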